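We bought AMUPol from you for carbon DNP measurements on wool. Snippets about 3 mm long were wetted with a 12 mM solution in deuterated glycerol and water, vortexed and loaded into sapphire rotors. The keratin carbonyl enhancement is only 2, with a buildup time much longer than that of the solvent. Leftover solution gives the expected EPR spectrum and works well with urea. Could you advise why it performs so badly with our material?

Most likely the radical isn't getting inside the fibers. Your EPR and urea results show that the AMUPol is active, but the wool cuticle is a good barrier to a molecule this large. Polarization must then travel inward by proton spin diffusion, which typically covers a micron or less, while the fibers are around 20 to 30 microns across. That explains both the low enhancement and the slow buildup.

I would make these changes, in order of importance:

- Cryogenically mill the wool to a fine powder to expose the cortex. Shorter snippets help little because their diameter is unchanged. Start with three to five cycles of two minutes, cooling between them, or grind thoroughly in a mortar under liquid nitrogen.
- Give the keratin time to swell. Soak it overnight in just enough 12 mM solution to make a damp paste, roughly 1 to 2 µL per mg, using 60:30:10 glycerol-d8/D2O/H2O by volume.
- If the wool is unscoured or wets poorly, degrease it before milling. Rinse with dichloromethane or hexane, then ethanol, and dry fully.

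The quickest check is to measure the glycerol enhancement in your existing rotor. A large value confirms that DNP works outside the fibers and that access is the problem. If it is also low, check the sample temperature and run EPR on the wetted wool, since keratin thiols can reduce nitroxides and the leftover solution wouldn't reveal that. If the EPR signal falls over time, block the thiols with N-ethylmaleimide, wash, and add fresh radical shortly before freezing.

Successful milling should raise the enhancement and shorten the buildup, so remeasure it and set the recycle delay to about 1.3 times the time constant. If the keratin still lags well behind the solvent, try grinding it in the radical solution for 10 to 15 minutes and measure again. This may work the radical into material that soaking alone doesn't reach.

Milling can disturb keratin structure. If the fibers must stay intact, use the finest wool available and swell it in aqueous AMUPol before adding glycerol. Expect a more modest gain, with short delays favoring the outer layers.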